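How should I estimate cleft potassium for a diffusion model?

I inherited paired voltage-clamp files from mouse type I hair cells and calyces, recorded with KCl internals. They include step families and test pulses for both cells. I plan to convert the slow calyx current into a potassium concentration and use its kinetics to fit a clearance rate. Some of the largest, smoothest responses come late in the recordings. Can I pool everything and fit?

First establish where the potassium came from. A hair cell pipette that loses its seal ejects K+ during depolarizing commands, giving convincing fast and slow calyx currents. Fitting those would yield a clearance rate unrelated to transmission. Your late responses need particular attention, but screen every block, relying chiefly on the presynaptic channel.

1. Recover the unsubtracted traces and calculate holding voltage over holding current. At −100 mV, usable recordings exceed about 100 MΩ, while 10 MΩ is essentially a bare pipette.

2. Inspect the ±10 mV pulses around −100 mV. Membrane capacity transients must be present. A slow creep during large steps is no substitute, since failed electrodes can show that too.

3. Correct for pipette offset and draw the current-voltage relation. Cells activate nonlinearly and produce tails, while failures give a line through zero. Their conductances can be similar, so go by shape.

4. Measure the calyx's onset and offset jumps. Artifacts are symmetric. Real responses from negative holding potentials develop gradually, then fall sharply and finish with a multicomponent decay.

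5. Compare the evoked slow time constant with that of the calyx's own +10 mV step. A match within roughly 10% is further evidence of ejection.

Leave out failures and any files missing the presynaptic record. For the remainder, use hair cell end-of-step (ss) and immediate tail currents, with voltages corrected for series resistance:

G = (Iss − Itail)/(Vss − Vtail)

Erev = Vss − Iss/G

Erev should become more positive with increasing outward current. Assuming K+ selectivity, [K]cleft = [K]in × exp(F·Erev/RT).

If new pairs are possible, 15 mM 4-aminopyridine with 30 mM TEA in the hair cell pipette should almost eliminate both cells' responses. Undelayed copies of calyx action currents in the hair cell would support adding a fast coupling term.

The screening criteria come from few recordings, and ejection was not measured directly. Partial failures may slip through, so refit without borderline blocks and see whether your rate changes.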